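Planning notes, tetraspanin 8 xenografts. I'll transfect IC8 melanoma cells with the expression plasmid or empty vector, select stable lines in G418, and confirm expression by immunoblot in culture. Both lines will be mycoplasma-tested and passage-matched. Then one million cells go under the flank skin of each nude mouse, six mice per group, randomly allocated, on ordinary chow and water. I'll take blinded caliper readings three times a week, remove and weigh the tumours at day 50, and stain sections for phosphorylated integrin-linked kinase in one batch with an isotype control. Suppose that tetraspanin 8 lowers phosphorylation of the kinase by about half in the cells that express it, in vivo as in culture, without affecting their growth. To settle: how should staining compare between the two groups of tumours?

Once under the skin, a transfected cell no longer encounters G418 and can stop expressing the plasmid without penalty. However, stable selection has favoured cells with integrated DNA, which is copied at each division and is not diluted away. Silencing can occur, but tetraspanin 8 is assumed not to affect growth, so silent cells have no advantage with which to take over. If a fifth of the cells were negative, mean phosphorylation would still be about 60% of control. Erasing the difference would require most cells to be negative, which is possible but not the likely outcome for a verified stable line. Staining an adjacent section for tetraspanin 8 would show the actual fraction.

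At harvest, the cell loses its blood supply and waits through weighing and fixative penetration while its phosphatases remain active. Long delays could drain the signal from both groups. Weighing takes only a minute or two, though, and similarly sized tumours should fix at similar rates. Prompt slicing and fixation, with the groups interleaved, should preserve the contrast.

The cell also shares its section with mouse stroma and possibly necrotic tissue, neither of which reports the transgene's effect. These would narrow a whole-section average, but equal growth gives little reason to expect a large imbalance, and scoring viable melanoma regions largely avoids the dilution.

The tetraspanin 8 tumours should therefore stain visibly more weakly for phosphorylated integrin-linked kinase than the empty-vector tumours, despite similar volumes and weights. The underlying signal in tumour cells should be about half of control, or somewhat more if there are non-expressing patches. Chromogenic intensity need not reproduce that ratio exactly, but the direction should be clear, and the plan can proceed as written.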